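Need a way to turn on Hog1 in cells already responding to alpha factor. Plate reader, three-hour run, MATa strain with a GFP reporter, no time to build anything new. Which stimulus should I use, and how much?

Use KCl at 0.5 M final. It activates Hog1 within minutes, needs no special strain, and is mild enough that the cells adapt and keep making GFP during a three-hour run. Sorbitol is well tolerated alone, but at 1 M with high-dose alpha factor it can kill a sizable fraction of cells, which a plate reader would show as weaker induction.

1. Make 2 M KCl in your assay medium, ideally SC because YPD has a high green background. Warm it to 30 °C and add alpha factor at your working concentration, so the addition doesn't dilute the pheromone.
2. Start with 150 µL of log-phase cells per well at an OD600 of about 0.1 to 0.2, and read GFP and OD every five to ten minutes.
3. After 45 to 60 minutes in alpha factor, add 50 µL of the stock with a multichannel pipette and mix well. Give control wells the same volume of medium with alpha factor alone.
4. Include KCl-only, untreated and cell-free wells, all in triplicate. If there is room, try 0.25 and 0.75 M too, using 50 µL of 1 and 3 M stocks.
5. Survival may vary with strain and order of addition, so stain a well of each condition with 0.01% methylene blue at the end. Lower the doses if the combination gives many more blue cells than the controls.

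Hog1 phosphorylation peaks at around five minutes and largely subsides within about half an hour. Use 0.75 M if you need longer activation, but expect a greater pause in transcription and translation. NaCl at 0.4 M is an alternative, though it adds sodium stress and needs its own viability check.

If your GFP reports the pheromone pathway, a dip in induction won't by itself show that Hog1 is responsible, since osmotic shock briefly slows expression in general. You can confirm activation with a phospho-p38 blot on a parallel culture at five minutes. If the strain is BAR1, use about 5 to 10 µM alpha factor so the response lasts, whereas 100 nM is usually plenty for bar1 cells.

Dilution, shrinkage and the change in refractive index make OD shift when KCl goes in, so inspect raw GFP before trusting GFP/OD. Compare slopes from about 30 minutes after the addition, allowing for GFP maturation.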